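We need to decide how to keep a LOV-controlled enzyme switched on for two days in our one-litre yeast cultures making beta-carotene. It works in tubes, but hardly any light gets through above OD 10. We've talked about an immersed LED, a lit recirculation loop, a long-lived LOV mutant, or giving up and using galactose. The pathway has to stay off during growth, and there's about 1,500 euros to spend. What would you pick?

I'd pick galactose. Beta-carotene absorbs the same blue light as LOV, so penetration worsens as production rises, and prolonged illumination can degrade your product.

Put the uncaged enzyme under the GAL1 promoter, grow on glucose to repress it, then add 20 g/L galactose once the glucose is gone. Yeast consumes galactose, so feed it or delete the GAL1 coding sequence. Check your strain induces in flasks first, as some, including S288C, do so poorly. This should fit comfortably within budget.

If you need reversible light control, put blue LED strips around a well-stirred glass vessel. A slow mutant could keep cells active between visits to the lit wall, but such mutations can leave the enzyme on in the dark and extend its lit state less than expected. This varies between fusions, so first compare several with your current enzyme in tubes, in darkness and under pulsed light. An immersed LED or loop adds sterility problems, so try those last.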